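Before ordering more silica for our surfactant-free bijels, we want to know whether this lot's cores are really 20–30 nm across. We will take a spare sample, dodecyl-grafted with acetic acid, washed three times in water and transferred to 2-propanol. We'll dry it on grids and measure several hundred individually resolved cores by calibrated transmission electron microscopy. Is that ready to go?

Drying can cluster particles, but measuring individually resolved cores avoids that error. Your workup is also the kind that carries an unchosen surface charge from one liquid into the next, which matters whenever the result depends on how particles behave. Your sample will leave the water near pH 3. For casting, you would first raise that to 7–8, which gives roughly tenfold finer domains for reasons unknown.

Your question, though, concerns only the diameter of solid silica, and surface ionization doesn't change that. Run the plan as written. Deposit a dilute drop, image several grid squares, and compare the distribution with 20–30 nm. This sample needs no pH adjustment before transfer.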